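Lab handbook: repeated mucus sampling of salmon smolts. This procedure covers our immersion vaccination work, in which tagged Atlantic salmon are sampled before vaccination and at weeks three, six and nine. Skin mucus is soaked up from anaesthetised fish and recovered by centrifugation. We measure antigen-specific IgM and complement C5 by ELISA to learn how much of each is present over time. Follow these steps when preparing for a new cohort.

1. Plan an absorbent for each protein. One material used throughout can consistently understate a target. Start with medical wipes for IgM and gauze for C5, since each tends to lose the other protein. Cotton can lose both.
2. Check your supplies, because these preferences rest on few products. Scrape about twenty spare fish and split each sample into 300 µL aliquots, so that every comparison uses identical mucus.
3. Load 0.45 µm centrifugal filters containing comparable amounts of each material. Include one without absorbent to define full recovery. Spin at 13,000 × g for ten minutes at 4°C.
4. Assay matched aliquots on one plate to avoid plate differences. From curve-derived concentrations, calculate recovery as 100 × absorbent / control.
5. Require high, consistent recovery, including in weak samples, which losses can push below detection. Confirm that chosen materials yield enough liquid without harming skin.
6. Lay separate 2.5 × 7 cm pieces on untouched skin for about fifteen seconds. Fix their positions, because IgM can read higher near the tail.
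7. Keep pieces on ice, spin separately within two hours, and freeze at −80°C. Never pool materials, since that mixes good and depleted filtrates.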